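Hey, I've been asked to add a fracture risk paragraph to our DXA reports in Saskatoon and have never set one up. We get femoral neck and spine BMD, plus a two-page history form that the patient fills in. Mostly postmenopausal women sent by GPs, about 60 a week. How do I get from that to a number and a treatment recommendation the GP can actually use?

I'd use Canadian FRAX with femoral neck BMD and take the recommendation from the 2023 Osteoporosis Canada guideline. Your scanner software may already include FRAX, and otherwise the web calculator is manageable at 60 a week. CAROC is a simpler alternative if local reporting requires it, but it gives only a risk category.

Make sure the form captures age, sex, previous fragility fracture, parental hip fracture, current smoking, glucocorticoids (5 mg prednisone daily for three months or more), rheumatoid arthritis, secondary osteoporosis and three or more alcohol units daily. Add falls and osteoporosis medication. Have the technologist measure height and weight and confirm the answers, since patients often tick rheumatoid arthritis for osteoarthritis. Record each fracture's site, date and mechanism, excluding hands, ankles, feet, neck and skull.

Enter the neck BMD with the scanner make. Spine BMD doesn't go into FRAX, but its T-score counts towards treatment.

The guideline recommends treatment for a major fracture risk of 20% or more, a previous hip or vertebral fracture, two or more fragility fractures, or a T-score of -2.5 or lower at age 70 or over. It suggests treatment at 15 to 19.9%, or with that T-score under 70. Otherwise, advise exercise, adequate calcium and vitamin D, and fall prevention. Repeat DXA in five to ten years below 10%, five years at 10 to 15%, and three years at higher risk or after starting treatment.

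Your paragraph could read: "Ten-year risk is X% for major osteoporotic fracture and Y% for hip fracture (Canadian FRAX with BMD). Risk factors used: [list]. Treatment is [recommended/suggested/not indicated] because [reason]. Repeat DXA in [interval]."

Add stock sentences for patients already on treatment, and for when FRAX may understate risk, such as recent fracture, recurrent falls, high steroid doses or much lower spine BMD. FRAX also ignores fracture site and number. If all fractures are over two years old, you can give an approximate adjusted risk beside the original: multiply major fracture risk once by 1.3 for a clinical vertebral fracture or two or more fractures, and hip risk by 1.7 for two or more. These patients already qualify for treatment.

Before launch, have your reporting physician approve the wording and any adjustments against Saskatchewan requirements and check 20 reports against the web calculator.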